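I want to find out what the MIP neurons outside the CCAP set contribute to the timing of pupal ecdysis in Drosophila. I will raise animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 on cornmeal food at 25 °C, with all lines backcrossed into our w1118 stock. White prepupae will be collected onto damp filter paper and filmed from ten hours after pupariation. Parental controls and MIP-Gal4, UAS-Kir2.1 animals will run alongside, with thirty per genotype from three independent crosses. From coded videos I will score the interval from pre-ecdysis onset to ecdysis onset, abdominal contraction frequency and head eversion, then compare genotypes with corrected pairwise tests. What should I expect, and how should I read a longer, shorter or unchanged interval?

MIP is often inhibitory, so silencing these cells might release ecdysis early, but I hold that expectation loosely because Kir2.1 suppresses everything they release and I do not know their targets. Silencing all MIP neurons could give a more severe result, including failed head eversion, because it reaches part of the CCAP set.

Backcrossing and parental controls cover background and insertion effects, and coded videos cover my own bias. Filming from ten hours should catch an ecdysis expected at around twelve, and measuring from pre-ecdysis onset removes most of any general developmental delay.

The weak point is assuming that CCAP-Gal80 protects every shared neuron in time. If MIP-Gal4 comes on earlier or more strongly, Kir2.1 could accumulate, and Gal80 cannot remove channel already made. This is especially plausible in the CCAP neurons that only begin expressing the peptide around metamorphosis. I do not know whether my driver is active in them beforehand, but partial silencing there could produce a delay that I would wrongly assign to cells outside the set. None of my behavioral controls would distinguish those explanations.

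I will keep the design and stain nervous systems from the experimental genotype at ten to twelve hours for CCAP and Kir2.1 itself, using animals without Gal80 as the positive control. If the channel is absent from CCAP cells and retained in the other MIP neurons, a longer interval than both parental controls will suggest that those neurons promote the transition, and a shorter one that they restrain it. An unchanged interval will mean no detectable timing requirement, pointing to the shared cells if full MIP silencing has an effect. Animals that never begin ecdysis count as failures, and if channel remains in CCAP cells, I cannot assign a phenotype to the other neurons.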